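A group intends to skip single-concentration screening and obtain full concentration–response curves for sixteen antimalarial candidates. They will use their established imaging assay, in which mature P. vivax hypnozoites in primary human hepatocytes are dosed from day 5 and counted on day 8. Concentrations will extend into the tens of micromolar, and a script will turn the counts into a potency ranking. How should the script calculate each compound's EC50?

At concentration c, inhibition is I(c) = 1 − P(c)/P(0), where P is the hypnozoite count and zero denotes vehicle. A sigmoid assumes that I rises to a plateau and stays there.

However, each dose also acts on the host, giving a nuclei loss of L(c) = 1 − N(c)/N(0). Where L becomes appreciable, P often rises again, so I traces a bell. A sigmoid forced through both sides compromises between them, lowering the plateau and distorting the EC50. An active compound may even be reported as inactive.

The script therefore needs both measurements. It should first find the concentration at which L reaches 0.20. It should then omit points that show both toxicity and rebound, while still drawing them, and fit the rest. A plateau with neither feature is fitted whole.

Toxicity can also lower P, even when L is only 0.15–0.20, so a good fit is insufficient evidence of activity. Rank only the compounds whose inhibition, complete or partial, is reproducible at concentrations without nuclei loss.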